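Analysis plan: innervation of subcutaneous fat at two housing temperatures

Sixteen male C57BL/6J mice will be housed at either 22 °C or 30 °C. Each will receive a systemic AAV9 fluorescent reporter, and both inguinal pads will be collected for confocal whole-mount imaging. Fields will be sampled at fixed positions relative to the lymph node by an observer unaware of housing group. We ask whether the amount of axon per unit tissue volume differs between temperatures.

Vector. Mice will receive 1e12 vector genomes of AAV9-EF1α-GFP retro-orbitally, four weeks before collection. We will avoid hSyn1 because it can fail to label tyrosine hydroxylase (TH) and CGRP fibres here, regardless of their synapsin content or anti-GFP enhancement. Density would then describe a small, unrepresentative subset. CAG labels both classes but produces more adipocyte fluorescence.

Validation. Support for this choice is qualitative and inconsistent across laboratories. Pilot pads from each temperature will therefore be stained for GFP, TH and CGRP. For each marker, coverage will be the double-positive axon length divided by the total marker-positive length, reported for bundles, perivascular fibres and parenchyma. Saline-injected mice will define autofluorescence. An absent class will trigger a change of promoter or capsid, however clean the images look.

Outcome. Counterstaining will establish axon identity, and only segments clear of labelled cells will be measured. We will compare densities using the mouse as the unit and report coverage alongside them. Fibres will be called TH-positive without assuming that they are sympathetic.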